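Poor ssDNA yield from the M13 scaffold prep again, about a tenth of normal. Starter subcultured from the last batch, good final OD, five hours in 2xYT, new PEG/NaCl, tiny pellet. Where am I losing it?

Most likely the phage was never made. A starter carried over from the last batch can accumulate cells that have lost F, carry poorly producing phage, or have lost the phage even under F selection. All of these grow well, so a good OD says little about infection. Restart from a fresh colony selected for F, grow at 37 °C, and infect at an OD600 of about 0.4 with a titered master stock.

The new PEG/NaCl is the other suspect. Check that you reach 4% PEG 8000 and 0.5 M NaCl final, mix thoroughly, and leave it on ice for an hour.

To tell which, titer the supernatant before and after precipitation. Expect around 10^11 to 10^12 PFU/ml beforehand. Much less means poor production, while a normal titer that stays in the supernatant means failed precipitation. If you kept that liquid, you can reprecipitate it with remade PEG/NaCl.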